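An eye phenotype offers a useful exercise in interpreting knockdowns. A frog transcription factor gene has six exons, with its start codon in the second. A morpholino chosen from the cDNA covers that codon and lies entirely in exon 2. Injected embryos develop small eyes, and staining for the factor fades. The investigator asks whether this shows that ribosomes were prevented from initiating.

Such results arise either when translation is blocked or when the oligo disrupts splicing first, and staining cannot separate the two. Binding within an internal exon can remove that exon, start codon included. Even targets straddling exon junctions can provoke intron retention with about a dozen consecutive bases paired, though the evidence there is slight.

Check both outcomes by RT-PCR between exons 1 and 3, using the dose that shrinks the eyes. Skipping subtracts the exon's length, while retention adds the intron's. Use DNase, control-injected siblings and reactions without reverse transcriptase, then sequence unexpected bands.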